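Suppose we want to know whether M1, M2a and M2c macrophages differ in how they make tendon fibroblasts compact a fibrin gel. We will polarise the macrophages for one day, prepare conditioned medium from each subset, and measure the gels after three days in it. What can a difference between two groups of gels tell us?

Start from what each liquid contains.

- Early medium, from 0–24 hours, contains base medium, polarising agents and early secretions.
- Late medium, from 24–48 hours after a wash at hour 24, contains base medium and later secretions.

Equal responses to late media therefore cannot establish equal early activity. This matters in practice: with a human monocytic line and dermal fibroblasts in collagen, early medium separates the subsets and late medium does not clearly do so. Tendon cells in fibrin need their own test, so we require both collections.

Early media, however, differ in agents as well as secretions, and LPS plus IFN-γ alters dermal gel compaction unaided. We therefore require each subset's agents, incubated for 24 hours without cells, and plain medium as a baseline. Serum also promotes compaction, so it must be constant.

The choice follows. If late media differ, we use them. If only early media differ, and agents alone fail to reproduce that, we measure three early batches and test their factors at mean concentrations with the agents omitted.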